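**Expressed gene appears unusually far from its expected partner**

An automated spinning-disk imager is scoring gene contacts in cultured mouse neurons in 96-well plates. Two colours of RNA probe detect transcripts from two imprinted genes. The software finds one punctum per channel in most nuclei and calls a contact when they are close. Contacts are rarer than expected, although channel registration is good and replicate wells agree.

Most users first loosen the contact threshold. That cannot help if a punctum is RNA that has accumulated away from its gene, which can look as crisp and repeatable as a transcription site.

Check both transcripts against their DNA in these neurons. Detect each RNA in undenatured, 3D-preserved cells with a biotinylated probe and tyramide, alongside an RNase control. Permeabilize again, denature, and add a differently coloured locus probe. In stacks showing both alleles, calculate the centre-to-centre distance to the nearest one, d = √(Δx² + Δy² + Δz²). Set a cutoff from your resolution, around 1 µm for typical confocal sampling, and check it with a transcript known to stay at its gene. Record the distribution and the fraction within the cutoff, keeping nuclei with multiple puncta separate.

If puncta consistently adjoin their loci, score contacts between the DNA signals they identify. If many do not, drop that RNA as a tag, since the nearest allele may not be its source. Until then, label the output as distances between RNA foci.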